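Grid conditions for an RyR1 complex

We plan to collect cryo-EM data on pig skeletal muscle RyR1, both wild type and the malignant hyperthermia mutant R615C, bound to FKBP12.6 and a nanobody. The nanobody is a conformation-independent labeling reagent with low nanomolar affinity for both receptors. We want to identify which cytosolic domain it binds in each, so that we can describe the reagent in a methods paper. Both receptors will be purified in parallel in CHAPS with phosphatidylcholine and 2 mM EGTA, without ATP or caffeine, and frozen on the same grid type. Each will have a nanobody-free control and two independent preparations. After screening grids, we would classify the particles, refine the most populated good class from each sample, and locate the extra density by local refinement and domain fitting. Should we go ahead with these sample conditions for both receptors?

Identical preparation does not guarantee identical conformations. R615C makes the channel easier to open, and solubilization may disturb the balance further, so I would not assume that leaving out activators keeps the mutant closed. Would an open mutant map beside a closed wild type map spoil your result? It would confound a study of the mutation's structural effects, because gating movements would be mixed in with them. You only need to name the domain bound by a conformation-independent reagent, and that domain can be fitted in either state.

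The remaining requirement is visible, attributable density. Low nanomolar affinity should give high occupancy at normal grid concentrations, the large receptor supplies the alignment signal, and local refinement addresses blurring at its periphery. Each genotype has its own control without nanobody, which will contain FKBP12.6 and anything that copurifies, and you will be able to compare independent preparations.

I am confident that the design fits your purpose. Go ahead with the same sample conditions for both.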